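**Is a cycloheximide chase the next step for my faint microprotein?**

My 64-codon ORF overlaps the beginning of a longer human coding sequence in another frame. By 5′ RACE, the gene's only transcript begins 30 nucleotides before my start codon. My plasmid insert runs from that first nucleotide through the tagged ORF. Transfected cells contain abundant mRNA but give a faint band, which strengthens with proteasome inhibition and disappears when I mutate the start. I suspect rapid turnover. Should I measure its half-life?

**Best answer:** Yes, go ahead with the chase.

Poor expression of an overlapping ORF can be a cloning artifact when the ORF has been lifted from inside a transcript with just its Kozak context. Losing the native upstream sequence can let ribosomes scan past the start, particularly with plasmid delivery. However, your insert begins at the mapped 5′ end, so you already have the whole native leader and there is nothing to restore. Your start mutant identifies the band, and the inhibitor response makes turnover a reasonable explanation.

Split one transfected population into equal wells, add cycloheximide, and harvest at 0, 15, 30, 60, 120 and 240 minutes. Run a parallel series with the proteasome inhibitor. Load enough lysate to quantify the starting band within the blot's linear range, and normalize to total protein.

Plot the natural logarithm of the remaining fraction against time. If the plot is straight with slope −k, the half-life is ln(2)/k. Repeat with independent transfections, and report the value as that of the tagged protein, since tags can alter stability.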